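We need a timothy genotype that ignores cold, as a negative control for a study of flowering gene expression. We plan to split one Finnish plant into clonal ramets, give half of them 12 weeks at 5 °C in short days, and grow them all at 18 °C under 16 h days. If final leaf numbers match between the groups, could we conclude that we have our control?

Genetic differences between groups are the usual concern in an outcrossing grass, but your clones remove them.

Look instead at the inference, which takes silence in an indirect indicator as proof that nothing happened. That works only if the indicator reliably moves whenever the underlying process does.

Leaf number meets that condition in winter cereals, but often fails it in timothy. An unchilled shoot can remain vegetative and still make few leaves, possibly because growth shifts to side tillers. Your two groups could match even if only the chilled one flowers. You might then discard real vernalization genes because they also respond in your supposed negative control.

Matching counts would leave the question open, since they cannot establish that timothy lacks a cold response. Watch both groups for about 100 days, recording when and how many plants head. Score each tiller as vegetative, elongating or generative, and dissect uncertain ones, because unchilled northern plants often form stems with vegetative tips. Accept the genotype only if it heads as quickly and completely without cold, and confirm that in a second run. Qualify it at the photoperiod of your expression study, as a northern type that flowers unchilled at 20 h may require cold at 16 h.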